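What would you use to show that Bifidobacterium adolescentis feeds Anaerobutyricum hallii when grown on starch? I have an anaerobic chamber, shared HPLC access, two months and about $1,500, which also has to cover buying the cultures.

I'd compare each monoculture with the coculture by HPLC, then confirm with spent medium.

- Choose a B. adolescentis strain documented to make lactate from starch and an A. hallii strain documented to turn lactate into butyrate, since even a type strain can lack a trait of its species. Order both now, allowing roughly $400 to $900, and check delivery times.
- Use YCFA with 5 g/L soluble starch as the only added carbohydrate, at pH 6.5 to 6.8 and 37 °C. Inoculate washed cells at OD 0.02 each, with three independent replicates and uninoculated blanks.
- Measure lactate, acetate and butyrate at 0, 8, 24 and 48 hours. Expect lactate from B. adolescentis, little activity from A. hallii alone, and butyrate replacing lactate in coculture.
- Grow A. hallii in filtered, neutralized B. adolescentis supernatant mixed 1:1 with carbohydrate-free medium, using 20 mM lactate as a positive control.

Released sugars may contribute too, so measure glucose and maltose. Add qPCR only if you need each partner's abundance in coculture.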